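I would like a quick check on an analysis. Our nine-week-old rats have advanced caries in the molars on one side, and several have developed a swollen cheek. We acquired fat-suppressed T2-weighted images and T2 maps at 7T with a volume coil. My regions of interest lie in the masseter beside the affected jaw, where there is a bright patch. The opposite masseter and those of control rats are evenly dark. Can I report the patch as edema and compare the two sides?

Bright patches on these images arise when tissue holds more mobile water, which lengthens T2 and leaves more signal at the echo time. With fat suppressed, edema is the usual explanation in swollen muscle.

That reading becomes unreliable inside young rat molars, where pulp horns are bright even without inflammation. Your regions are in the masseter, however, and its healthy counterparts are uniformly dark. There is no normal bright feature to mistake for disease, so go ahead with your comparison.

Outline the affected muscle on consecutive slices and place matching regions on the other side, avoiding bone, glands and large vessels. Divide the mean signal on the affected side by the mean on the opposite side. Calculate the paired difference in T2 as well, treating each rat as one observation. For patch volume, add its areas across slices and multiply by the slice spacing.

After the routine check that fat suppression is even, report increased signal with prolonged T2 as consistent with muscle edema. Add histology if you also want to identify the cells involved.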